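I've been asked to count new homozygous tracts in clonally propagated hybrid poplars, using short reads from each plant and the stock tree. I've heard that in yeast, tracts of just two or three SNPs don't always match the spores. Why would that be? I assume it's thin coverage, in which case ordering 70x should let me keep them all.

Buying depth is the natural first move, but the yeast mismatches occur even at 70x with careful alignment, while tracts of ten or more SNPs reproduce. Wrong diploid genotypes are one suspect and badly mapping markers another, though I can't convict either. Poplar could need a different threshold, so I'll calibrate by Sanger sequencing about ten short tracts and a few long ones in the plants and stock tree. I'll start with a stated minimum of ten SNPs and keep smaller tracts out of the count until they are confirmed.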